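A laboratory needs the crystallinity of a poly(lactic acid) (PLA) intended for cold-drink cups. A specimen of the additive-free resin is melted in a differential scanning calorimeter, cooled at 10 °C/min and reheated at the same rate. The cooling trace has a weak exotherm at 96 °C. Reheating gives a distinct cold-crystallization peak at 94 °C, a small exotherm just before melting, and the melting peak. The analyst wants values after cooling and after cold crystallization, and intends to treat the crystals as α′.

The analyst's reading is appropriate. A cooling peak below 100 °C becomes misleading when a plasticizer lowers the temperature at which the better-ordered α form grows. With roughly 10–17% polyethylene glycol, for example, cooling can produce α, while the pre-melting exotherm comes from a little α′ added during reheating. Treating those cooling crystals as α′ overstates their amount by about 30%.

This resin contains no plasticizer. Neat PLA forms α′ below 100 °C, and both crystallization peaks lie in that range, so proceed with α′ for both steps.

1. Convert the cooling and heating traces to specific heat. Extend the heat capacity of the liquid to lower temperatures as the baseline.
2. For each run, integrate the excess from the melt to temperature T. This gives H(T), the enthalpy needed to melt the crystals present. The PLA mass fraction is one, so no composition correction is needed.
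3. Calculate the enthalpy of fully crystalline α′ as Δhα′(T) = 20.9 + 0.74T − 0.0011T², in J/g with T in °C.
4. Divide the cooling H(T) by Δhα′(T) and report the maximum as the crystallinity after cooling. The apparent decline at lower temperatures is attributed to rigid amorphous material.
5. Apply the same ratio to the heating run, and read the second value where cold crystallization has finished.
6. Above the small exotherm, which marks conversion of α′ to α, change the divisor to Δhα(T) = 45.7 + 0.74T − 0.0011T².
7. Confirm that both runs give the same H just above the glass transition. They describe the same crystals there, so a mismatch calls for another look at the baseline.

Report the two crystallinities with the enthalpy equations, since other calibrations give higher values. State that α′ was assigned from the composition and thermal behavior.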